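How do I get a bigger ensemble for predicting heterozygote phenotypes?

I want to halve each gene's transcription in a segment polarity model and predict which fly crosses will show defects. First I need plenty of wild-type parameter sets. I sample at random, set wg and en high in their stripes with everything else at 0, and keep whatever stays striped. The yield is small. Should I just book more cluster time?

Change your starting state first, which may raise the yield several times over. A real embryo already has ci and ptc products when en comes on. Your cells must make the repressor CN from scratch, and meanwhile WG can switch en on in the wrong place. Your dosage predictions would therefore rest on sets selected for surviving an artifact.

For each new parameter set:

1. Write the single-cell equations for ci, CI, CN, ptc and PTC with EN = HH = 0.
2. Find where all five derivatives vanish. Use a root finder from several guesses, since integration may oscillate.
3. Copy the solution into every non-en cell, wg cells included. Leave these species at 0 in en cells.
4. Set wg/WG and en/EN to 1 in their respective stripes, and everything remaining to 0.

The gain depends on your equations and ranges, so run one batch both ways and report both yields. Steady state only approximates the embryo, and it makes the task easier. When you halve ci or ptc transcription, solve again, because the background changes too.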